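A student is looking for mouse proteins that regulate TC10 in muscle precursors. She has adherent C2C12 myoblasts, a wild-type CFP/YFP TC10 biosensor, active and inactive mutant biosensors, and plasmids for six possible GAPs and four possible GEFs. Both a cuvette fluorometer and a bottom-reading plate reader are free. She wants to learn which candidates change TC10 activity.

**1. Trypsinization alone can push a highly active wild-type biosensor down to baseline. What would that do to her GAP results?**

It would produce false negatives. A GAP reveals itself by lowering the signal, and a biosensor that is already off cannot fall further. Harvesting every sample identically for the cuvette would simply give them all the same problem.

**2. How should she prepare cells for each set of candidates?**

She should test GAPs on undisturbed monolayers in the plate reader, with p50RhoGAP as a positive control. GEFs need room to raise the signal, so she should deliberately trypsinize those samples and look for an increase in the cuvette.

**3. The effect is established only for overexpressed TC10 sensor in HEK293T cells. How can she check that this plan suits myoblasts?**

She should measure the blank-subtracted YFP/CFP ratio, R, for all three biosensors in attached and detached cells. For each preparation, she then calculates (R_wild-type − R_inactive)/(R_active − R_inactive). A value near one suits GAPs, and a value near zero suits GEFs.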